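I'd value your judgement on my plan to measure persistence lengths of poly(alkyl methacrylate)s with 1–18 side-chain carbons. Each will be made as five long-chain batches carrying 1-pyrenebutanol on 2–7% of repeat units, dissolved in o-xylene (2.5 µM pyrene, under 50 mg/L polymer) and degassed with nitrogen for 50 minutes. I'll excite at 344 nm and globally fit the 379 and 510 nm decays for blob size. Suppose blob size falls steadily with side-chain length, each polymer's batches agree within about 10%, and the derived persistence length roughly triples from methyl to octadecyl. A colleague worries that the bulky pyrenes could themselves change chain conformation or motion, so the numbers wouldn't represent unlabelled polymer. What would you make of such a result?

I start with what pyrene does besides fluorescing. It adds bulk and could associate with other pyrenes, which would matter most beside the small methyl groups. But it sits on a flexible linker, at least 93% of units are unlabelled, and aromatic o-xylene solvates it well, discouraging stacking. If labels were driving conformation or motion, I would expect blob size to drift as loading rises from 2 to 7%. Agreement within about 10% leaves little room for that beside a threefold change in persistence length. A local effect common to every label could survive this check, but would mainly offset absolute values.

I also wonder about the solvent and nitrogen. o-Xylene dissolves this whole series and is essentially transparent at 344 nm. Fifty minutes of bubbling removes oxygen while evaporating little of so high-boiling a solvent, and even a modest concentration increase would leave the chains too dilute for appreciable excimer formation between them.

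I would therefore take the result as real stiffening: longer side chains crowd and extend the backbone, so an excited pyrene reaches fewer repeat units. The roughly threefold rise should represent the unlabelled polymers in o-xylene, with the absolute lengths carrying the usual dependence on the blob model.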